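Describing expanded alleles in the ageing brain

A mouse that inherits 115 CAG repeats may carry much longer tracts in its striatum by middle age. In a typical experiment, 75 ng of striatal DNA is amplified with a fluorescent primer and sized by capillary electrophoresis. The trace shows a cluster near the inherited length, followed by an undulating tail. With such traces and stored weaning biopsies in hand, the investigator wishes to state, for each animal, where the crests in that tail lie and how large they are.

This task requires independent PCRs for every animal, because crests differ in position and height between reactions. An input of about 10,000 genomes seems ample, but far fewer may amplify. The sampling coefficient of variation is about 1/√(Nef), where N is input copies, e is the fraction that amplifies and f is the crest's share. For a 5% crest, this gives 4.5% when all copies amplify and 45% when 1% do. The explanation is unproven and the direct evidence is slight, so the variation must be measured.

1. Amplify a few representative samples about eight times each. Inject one product several times to distinguish instrument noise from reaction noise.
2. Prepare at least three to five PCRs per animal and run each separately. These counts are provisional. Raise them as necessary to n = (s/d)², with s the pilot standard deviation and d the standard error sought.
3. Obtain the inherited length and baseline width from the early biopsy. A standard deviation near two repeats is typical. Individual stutter teeth are not populations.
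4. Divide each trace by its total area, and add Gaussians to a fit of its envelope until about 98% is explained.
5. Pair up components across reactions, keeping the tolerance well below their spacing. Give means and standard deviations for position, height and area, and state how many reactions showed each component.
6. Mark crests that come and go or disappear on averaging. Where few remain, report the averaged distribution and expanded fraction.
7. Reamplify some samples with about three times the DNA. Real crests should hold their positions, while chance ones should shift or flatten.
8. Check areas against known mixtures of two lengths, since PCR underrepresents the longer allele.

Regular spacing in data pooled from many mice cannot confirm a crest in any one of them. That support must come from the animal's own replicates.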